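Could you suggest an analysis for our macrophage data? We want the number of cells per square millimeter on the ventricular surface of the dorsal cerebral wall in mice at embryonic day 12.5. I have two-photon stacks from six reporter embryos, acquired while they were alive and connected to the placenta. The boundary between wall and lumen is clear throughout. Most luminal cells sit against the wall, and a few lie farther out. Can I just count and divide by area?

Trace the ventricular boundary through each stack, count the macrophages touching its luminal side, and divide by the traced area. Follow the curvature, since a flat projection understates the area and inflates density.

Such counts become unreliable when tissue is cryosectioned or stained as bare slices. Surface macrophages have nothing around them, so they wash away or settle elsewhere, and you would need thick vibratome slices re-embedded in agarose before staining. Your images came from living embryos. Nothing was sectioned or rinsed, so you can take the positions as recorded.

Step through neighboring planes so that you mark each cell once. Keep the cells lying clear of the wall in their own category, and leave those inside the wall out of the surface count. Check brightness against depth and exclude any planes too dim for dependable detection.

Then calculate one density per embryo and report the mean and spread of the six values. Describe the result as applying to the dorsal region you imaged, because two-photon microscopy reaches only superficial parts of the brain.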